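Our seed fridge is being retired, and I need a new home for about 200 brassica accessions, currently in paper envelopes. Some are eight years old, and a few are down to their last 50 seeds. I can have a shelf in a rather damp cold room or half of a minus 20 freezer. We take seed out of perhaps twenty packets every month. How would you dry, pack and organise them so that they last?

Take the freezer. Properly dried brassica seed should keep there for decades, whereas paper envelopes in a damp cold room will shorten its life.

Dry the seed in its envelopes in an airtight box with about an equal weight of silica gel, at 15 to 20°C. Include a hygrometer and refresh the gel as needed, aiming for about 15% relative humidity, which usually takes two to four weeks.

Split each accession into a reserve, heat-sealed in laminated foil, and a working portion in a gasketed screw-cap tube. Label both inside and out. File them by number in separate airtight boxes with indicating silica gel, and keep a spreadsheet of position, harvest year, quantity and germination.

Make withdrawals in one monthly session, taking out only the tubes you need. Let them reach room temperature for an hour or two before opening, so moisture doesn't condense on the seed. If freezer space runs short, the working boxes can go in the cold room, provided you keep their gel fresh.

Test germination of the older, plentiful lots now using 25 to 50 seeds, then every five to ten years, and regenerate those below about 85%. Put the 50-seed lots first in line for multiplication, letting that sowing double as the test. Grow 20 to 25 plants, caging outcrossing accessions separately with pollinators, and keep the remainder frozen.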